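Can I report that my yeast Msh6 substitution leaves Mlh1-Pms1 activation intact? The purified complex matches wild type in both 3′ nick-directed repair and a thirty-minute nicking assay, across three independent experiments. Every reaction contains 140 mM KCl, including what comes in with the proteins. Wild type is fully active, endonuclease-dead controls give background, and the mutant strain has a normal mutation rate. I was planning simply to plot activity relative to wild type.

Yes, go ahead. A normal-looking result is suspect when it comes only from lower salt, around 100 mM KCl, which can conceal poor activation even in endonuclease-dependent repair. That situation calls for repeating both assays at matched lower and higher totals. Your reactions were already at 140 mM with the protein stocks counted, so the mutant did not have that low-salt advantage, and the strain agrees with your biochemistry. Subtract background from both signals, divide mutant by wild type, and plot the replicates. State the KCl concentration in the legend.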